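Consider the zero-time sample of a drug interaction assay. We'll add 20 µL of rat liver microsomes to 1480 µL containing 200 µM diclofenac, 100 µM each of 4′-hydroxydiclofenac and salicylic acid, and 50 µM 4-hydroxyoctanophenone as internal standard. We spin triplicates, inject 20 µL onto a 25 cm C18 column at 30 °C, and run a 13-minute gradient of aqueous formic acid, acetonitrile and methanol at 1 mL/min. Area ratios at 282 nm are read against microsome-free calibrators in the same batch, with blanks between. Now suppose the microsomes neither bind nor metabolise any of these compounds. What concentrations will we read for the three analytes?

Let's imagine we get wrong numbers despite clean blanks and good calibration lines, and work backwards. Could the column have drifted a few degrees? That would shift retention and peak width, but at fixed flow, UV area depends mainly on the amount injected. We would need peaks to merge, or absorbance to change appreciably between calibrators and samples. With a thermostatted column and a shared batch, that is unlikely.

The step our calibrators cannot see is adding the microsomes. They could contribute a peak beneath an analyte or the internal standard, but after 75-fold dilution and spinning, it would need to rival several micromolar of an aromatic compound at just the right retention time. That is also unlikely.

The addition does dilute everything by 1480/1500, making the actual concentrations 197.3, 98.7 and 98.7 µM. However, our internal standard is already in the mixture and falls by the same 1.3%, so the area ratios stay unchanged.

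Against calibrators containing 50 µM internal standard, we should therefore read about 200 µM diclofenac, 100 µM 4′-hydroxydiclofenac and 100 µM salicylic acid, within a few percent of analytical scatter.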